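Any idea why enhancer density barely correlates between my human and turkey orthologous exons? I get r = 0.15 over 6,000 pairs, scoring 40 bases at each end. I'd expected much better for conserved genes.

I would check the exon pairing first. Enhancer density need not be strongly conserved, but true human and bird coding orthologues typically share around three quarters of their bases, and that alone should give some correlation, probably more than 0.15.

Matching by exon number is a common culprit, because one extra or unannotated exon shifts every subsequent pair. Strand errors can similarly swap the ends or give you the wrong sequence. Align the windows you actually scored for a hundred pairs, and correlate GC content across the whole set. If many align poorly or GC barely correlates, rebuild the pairs from protein alignments of one-to-one orthologues, keeping internal coding exons with matching intron phases and similar lengths. Confirm the flanking AG and GT separately for each strand.

If the pairs are sound, the next suspect is the measure itself. Assuming you use hexamers, each window has only 35 positions, hits come in overlapping clumps, and one substitution can remove several. Pool both ends, score the fraction of bases covered or use a continuous score such as ESRseq, and compare with whole exons. A clear rise suggests that short windows and all-or-nothing scoring were hiding the signal. Avoid counting bases twice in exons under 80 bases. Also use one motif set for both species, since separately predicted lists add their own disagreement.

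What remains may be real turnover. A conserved protein leaves synonymous sites fairly free to change, and an exon can replace one enhancer with another or rely more on its splice sites. In that case, correlation should climb steadily when you bin the pairs by sequence identity.

To learn whether enhancers are conserved at all, compare your result with a few hundred random motif sets matched for size and base composition. Better still, compare substitution rates at fourfold degenerate sites inside and outside enhancers, excluding CpGs. That can reveal constraint even when the density correlation is low.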